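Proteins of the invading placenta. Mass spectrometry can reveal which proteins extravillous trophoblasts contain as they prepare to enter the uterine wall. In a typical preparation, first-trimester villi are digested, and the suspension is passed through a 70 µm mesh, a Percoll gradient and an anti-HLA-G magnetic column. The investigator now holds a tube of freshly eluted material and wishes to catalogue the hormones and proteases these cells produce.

Protein extraction must wait until the eluate has been sorted by size. The preceding steps also admit syncytiotrophoblast fragments, which show weak HLA-G staining and carry abundant hormone-rich cytoplasm. Once dissolved, their proteins would be credited to the extravillous cells. View a drop with a nuclear stain: fragments measure roughly 25–80 µm and enclose several nuclei, whereas the desired cells are smaller and have one. Withdraw the fragments with a micropipette under the microscope, and inspect again before extracting. Their abundance is poorly documented and should be counted in every digest.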